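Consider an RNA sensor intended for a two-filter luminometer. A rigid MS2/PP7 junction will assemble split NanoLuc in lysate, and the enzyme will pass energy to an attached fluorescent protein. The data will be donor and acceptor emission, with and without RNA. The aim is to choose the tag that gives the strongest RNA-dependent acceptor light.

Acceptor light requires enzyme assembly followed by energy transfer, so it scales with the product of their efficiencies. Even without transfer, distance misleads: one scaffold in lysate is bright with three spacer nucleotides, dark with eleven and partly active with twenty-one. Adding a fluorescent protein shifts the preference from three to five.

It follows that you should measure the final output. Titrate RNA and stay below the excess that reduces emission. Read equal amounts of 3-, 5-, 7-, 11- and 21-nucleotide tags, MS2 first, beside no-RNA, binding-defective and flexible-tag controls. Expect five to lead, and take whichever is brightest.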